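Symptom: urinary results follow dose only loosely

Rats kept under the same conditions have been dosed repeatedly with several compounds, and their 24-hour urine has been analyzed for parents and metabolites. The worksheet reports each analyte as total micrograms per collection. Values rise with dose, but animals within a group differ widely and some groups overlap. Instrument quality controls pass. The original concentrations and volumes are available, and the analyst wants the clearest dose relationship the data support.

Try this first: Refit every analyte using its original concentration. The conversion to micrograms may itself have degraded most of the panel.

Why it happens: Totals are meant to cancel dilution, yet common housing and all-day sampling have probably evened much of that out. Lost urine makes volume noisy, and lipophilic compounds may have concentrations nearly independent of flow. Polar metabolites are better candidates for conversion, though their R² may rise by only around 0.05 or less, and can fall. These sizes are tentative and do not cover spot samples or treatments affecting the kidney.

How to confirm: Look for a dose trend in volume, which would alter the signal. Then remove dose-group means from the logs of detected concentrations and their volumes, and regress the concentration residuals on the volume residuals. A slope above −0.5 means that totals inflate log-scale scatter. Bootstrap animals within groups to compare the two R² values, and keep totals only where they are clearly superior.

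If overlap persists: Inspect rank correlation and neighboring groups for a plateau. Consider variation in uptake, metabolism and recovery, none of which a volume correction repairs.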